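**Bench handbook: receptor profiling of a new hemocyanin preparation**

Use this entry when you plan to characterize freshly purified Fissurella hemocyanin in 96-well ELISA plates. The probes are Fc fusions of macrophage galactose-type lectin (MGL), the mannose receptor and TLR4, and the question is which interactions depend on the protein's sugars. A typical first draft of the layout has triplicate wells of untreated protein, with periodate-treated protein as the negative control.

1. **Label the periodate sample "chemically modified."** Oxidizing this hemocyanin raises MGL binding from low to substantial while lowering mannose receptor and TLR4 binding, so it cannot define a sugar-free baseline.
2. **Add a PNGase F digest.** This exposes effects peculiar to periodate. Digestion also lowers mannose receptor and TLR4 binding, but leaves MGL near native. Some glycan remains here too.
3. **Digest under dissociating conditions if denaturation causes aggregation.** This preserves solubility but leaves more glycan. Include dissociated, undigested protein, because quaternary structure is disrupted.
4. **Test every form against every receptor.** One receptor's response does not predict another's. Coat at equal concentration overnight at 4 °C, then block.
5. **Probe with calcium present, since the lectins need it.** Use 1 μg/ml receptor-Fc in TBS with 10 mM calcium chloride for two hours at room temperature. Wash and detect with enzyme-conjugated anti-IgG.
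6. **Read both treatments together.** Record a loss after both as support for glycan involvement. Record the MGL rise as a periodate-specific gain, and do not score it as glycan-independent binding.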